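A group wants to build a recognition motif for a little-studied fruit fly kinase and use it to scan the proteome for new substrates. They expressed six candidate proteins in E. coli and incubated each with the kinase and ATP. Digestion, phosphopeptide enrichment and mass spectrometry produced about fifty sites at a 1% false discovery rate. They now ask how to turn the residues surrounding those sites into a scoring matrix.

The right input for the matrix follows from how a site gets onto the list.

**Start with the signal.** A phosphopeptide's abundance is B + K, where K is the contribution of the kinase preparation and B is everything else. B can include host phosphorylation, copurifying kinases and carryover. Enrichment can make even a small B detectable. The false discovery rate concerns identification, so it cannot separate the two terms.

**Follow it into the motif.** If a fraction q of listed sites is background, the residue frequency at each position is

f(observed) = (1 − q) × f(kinase) + q × f(background).

The fraction q could approach one half, badly distorting the matrix. The evidence is limited and laboratories disagree, so measure it for these preparations.

**Isolate K.** Omitting the kinase leaves B. Incubate each substrate batch with ATP alone, and digest, enrich, measure and search it exactly like the kinase reaction. Inject controls first.

**Allow for intermittent detection.** A background site seen with probability p escapes n independent controls with probability (1 − p)^n. For p = 1/3, one control misses it 67% of the time, and three still miss it 30% of the time. Therefore, use at least three reactions per condition and tally detections across all peptides covering each site.

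**Compare amounts.** Since an unidentified peptide may still be present, extract its peak area in every run. Normalise to β-casein spiked in before digestion. The kinase-to-control ratio estimates (B + K)/B, so it must exceed one by more than replicate scatter explains.

**Select the sites.** Keep those reproducibly present only with kinase and those with a confirmed rise. Hold back uncertain increases, exclude unchanged sites, and report the controls for all of them.

Build the matrix from the retained sites. Treat its hits as predictions, because mass spectrometry can miss real targets and these reactions say nothing about use in cells.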